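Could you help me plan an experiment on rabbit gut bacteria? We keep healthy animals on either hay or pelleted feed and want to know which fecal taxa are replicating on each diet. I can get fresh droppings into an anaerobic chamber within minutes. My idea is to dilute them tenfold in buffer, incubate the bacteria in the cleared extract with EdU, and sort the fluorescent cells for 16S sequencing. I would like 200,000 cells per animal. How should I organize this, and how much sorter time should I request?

Settle the incubation medium first, because the extract alone may leave you nothing to sort. With mouse feces, such diluted extract gives essentially no labeling, probably because it cannot support replication. Mixing it equally with rich broth brings labeling close to that in pure broth. That knowledge comes from one laboratory's mice, so check the proportion for rabbits.

1. Stay anaerobic until fixation. Suspend droppings 1:10 in PBS reduced with 1 mg/mL L-cysteine.
2. Spin out debris for one minute at 700 × g. Pellet the bacteria for three minutes at 6,000 × g, and retain the extract.
3. Blend the extract with autoclaved, reduced brain heart infusion containing hemin to make 0, 25, 50, 75 and 100% broth. Do this for both diets.
4. Wash and resuspend the bacteria in reduced PBS, and dilute them 1:10 into each blend. Incubate for three hours at 37°C with 20 µM EdU, with matching tubes that lack it.
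5. Fix in 40% ethanol, click all tubes with 5 µM far-red azide, wash, and add SYBR Green.
6. Find the positive proportion of DNA-stained cells and deduct the no-EdU proportion.
7. Adopt the least broth that labels about as well as pure broth on both diets. Keep a pure-broth control in later runs. If it alone lights up, suspect your medium before your click reagents.
8. Only now request the sorter. The seconds needed per animal equal 200,000 divided by the product of the measured fraction, events per second and recovery.
9. Sequence the fresh community, the entire incubated community, the positives and the sheath fluid. Assess enrichment against the incubated community, since handling changes composition and loses rare taxa.

You will learn which taxa can replicate in your blend, with a bias toward common, fast-growing ones, and this may differ from what happens inside the rabbit. Some bacteria, including certain Bacteroides and Akkermansia isolates, can grow without labeling, so test any taxon whose absence matters to you.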